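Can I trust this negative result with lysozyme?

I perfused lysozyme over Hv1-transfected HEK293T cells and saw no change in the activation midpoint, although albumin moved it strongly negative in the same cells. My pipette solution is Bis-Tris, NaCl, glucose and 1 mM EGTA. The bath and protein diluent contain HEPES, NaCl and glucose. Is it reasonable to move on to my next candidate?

Flat responses come from inactive proteins, or from channels already shifted so far that an activator adds nothing. The latter happens with EGTA or EDTA outside HEK293T cells, where they move Hv1 gating by roughly −40 mV. Your EGTA is only in the pipette, and the albumin response confirms that further activation was possible. Take the result at face value. Report the paired midpoint difference with its confidence interval, say that lysozyme gave no detectable activation at that concentration, and go on to the next protein.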